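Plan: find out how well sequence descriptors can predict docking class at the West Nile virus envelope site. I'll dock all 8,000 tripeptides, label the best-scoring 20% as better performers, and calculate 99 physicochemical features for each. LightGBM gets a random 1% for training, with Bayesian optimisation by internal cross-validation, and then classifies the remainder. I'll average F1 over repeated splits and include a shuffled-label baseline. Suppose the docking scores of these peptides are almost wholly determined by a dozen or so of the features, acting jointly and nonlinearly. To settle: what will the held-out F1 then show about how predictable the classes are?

I start with the counts: 1% of 8,000 is 80 peptides, of which about 16 will be better performers, give or take four. Five-fold cross-validation leaves roughly three positives per validation fold, so Bayesian optimisation will largely chase noise.

Is that enough for the supposed rule? Splitting twelve features merely into high and low gives about 4,000 combinations, against my 80 examples. Correlations among descriptors shrink that considerably, and a dominant size or hydrophobicity trend would be learnable. But even five effective dimensions give 32 regions with two or three examples each, and I must also pick the relevant features from 99. The trees run out of data too: LightGBM's default minimum of 20 samples per leaf allows about four leaves, and lowering it invites overfitting.

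Repeated splits will only estimate this handicapped performance more precisely. Beating shuffled labels, where F1 should be roughly 0.2 or less, will show that some signal exists without locating the ceiling.

So I expect a middling F1 that substantially understates how predictable the classes are, because it measures what 80 examples can teach. Since everything will already be docked, I would train on 1%, 5%, 20% and 80% against a fixed test set, and judge predictability from where that curve levels off.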